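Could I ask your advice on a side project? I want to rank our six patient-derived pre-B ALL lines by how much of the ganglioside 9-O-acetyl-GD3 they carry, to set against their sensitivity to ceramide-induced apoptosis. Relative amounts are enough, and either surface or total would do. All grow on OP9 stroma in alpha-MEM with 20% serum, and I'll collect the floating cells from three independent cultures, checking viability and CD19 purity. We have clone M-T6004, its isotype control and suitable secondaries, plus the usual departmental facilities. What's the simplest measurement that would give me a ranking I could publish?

Flow cytometry is the tempting choice, since you have the reagents and surface signal would do. Whether it answers your question depends on what else could contribute to that fluorescence.

Stray OP9 cells are a small concern, because you are harvesting floaters and checking CD19. Bovine serum contains gangliosides that cells can take up, but all six lines share the medium, so it is unlikely to dominate their order. Dead cells bind antibody and expose internal antigen, which your viability check covers.

The antibody itself is harder to dismiss. M-T6004 is a CD60b reagent, recognising an O-acetylated disialyl sugar terminus. GD3 can carry that structure, but so can longer gangliosides and some glycoproteins. Six leukaemias from different patients may distribute it differently among those carriers, so the brightest line need not contain the most 9-O-acetyl-GD3. An isotype control cannot reveal this, because the binding is specific, and removing the acetyl groups would erase the signal from every carrier alike. That matters when your hypothesis links one particular lipid to apoptosis. Flow might give the right order, but you could not tell from flow alone.

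I would use thin-layer chromatography with antibody overlay. Extract total lipids from equal numbers of washed cells, separate the gangliosides on a high-performance silica plate, and stain with M-T6004 and an enzyme-linked secondary. Extraction leaves the glycoproteins behind, while migration separates your target from the longer gangliosides. Quantify only the band matching authentic 9-O-acetyl-GD3, running all six lines together for each independent culture, and report total relative amount per cell.

Two precautions matter. Keep the preparation cool and near neutral, omitting the customary alkaline treatment for removing phospholipids, because it strips the acetyl group you want to measure. Also load the standard as a dilution series on each plate, so you rank bands within the responsive range. I am fairly sure this will give you a publishable ranking, although closely matched lines may have to be reported as ties.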